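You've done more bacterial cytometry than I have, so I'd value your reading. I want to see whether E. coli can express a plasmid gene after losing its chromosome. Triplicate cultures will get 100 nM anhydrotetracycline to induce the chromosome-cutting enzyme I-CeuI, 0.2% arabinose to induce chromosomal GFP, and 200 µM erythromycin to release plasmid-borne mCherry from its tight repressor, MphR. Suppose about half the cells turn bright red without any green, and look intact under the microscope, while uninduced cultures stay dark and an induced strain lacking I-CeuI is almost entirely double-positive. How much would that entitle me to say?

The red signal begins with a plasmid gene held off by MphR. Erythromycin releases it, the message is translated, and mCherry matures into a stable fluorescent protein. That stability raises the possibility that the protein was made while the chromosome was intact and simply remained afterwards. Dark uninduced cultures exclude a meaningful stock from before induction, leaving only the interval between induction and cutting. During that interval, however, chromosomal GFP is also being induced, and it too is stable. A window long enough to make cells bright red should leave some green behind. A small difference in induction timing could contribute a little early mCherry, but is unlikely to explain bright red with no green at all.

The green signal could also go missing for other reasons, such as patchy arabinose induction or inhibition of translation by erythromycin. Either would have to affect half the cells, yet the strain lacking I-CeuI is almost entirely double-positive under the same treatment. Leakage from damaged cells is no better an explanation, since the similarly sized mCherry would escape too, and the cells look intact.

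The last step is from absent green to absent chromosome. I-CeuI cuts within the ribosomal RNA operons, after which host nucleases degrade the fragments, while the plasmid, polymerases and ribosomes remain. GFP reports loss of chromosomal expression, so some residual DNA could go unnoticed. That limits claims about complete DNA clearance, but does little to weaken the evidence that plasmid expression outlasts chromosome function.

The result would therefore support saying that about half the cells lost chromosomal function after I-CeuI induction, remained physically intact, and went on to express the plasmid gene using their existing machinery. It would not establish how long that capacity lasts. Describing the cells as entirely free of chromosomal DNA would additionally require a direct measurement, such as chromosomal qPCR on sorted red-only cells.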